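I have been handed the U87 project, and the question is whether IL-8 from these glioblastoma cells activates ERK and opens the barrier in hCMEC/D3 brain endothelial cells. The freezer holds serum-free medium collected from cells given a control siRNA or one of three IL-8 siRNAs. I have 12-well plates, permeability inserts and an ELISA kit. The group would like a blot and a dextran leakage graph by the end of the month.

Before comparing anything, I need to find how far the control medium can be diluted before its effect falls. Tumour medium can be so potent that leftover IL-8, along with Gro-α and VEGF, probably keeps the response saturated after a good knockdown.

Taking response = C/(C + EC50), with C as ligand concentration, I can see why. If I started at 100 times the EC50, removing 90% would only move the response from 99% to 91%. Diluted twenty-fold, the same pair would give 83% and 33%.

So I will run control medium undiluted and at 1:5, 1:20, 1:50 and 1:100, going further if needed, while checking all three knockdowns by ELISA. For each readout I want a point just below the plateau and well above baseline, fixed before the independent replicates. My first guess is 1:20, though that rests on one cell pairing and my own curve must decide. If the medium is already submaximal, I can leave it undiluted.

Control and knockdown media get identical dilutions. At 1:20, each well needs 50 µL plus 950 µL of serum-free medium, warmed, completely replacing the starvation medium. I will scale that for inserts. I will lyse for phospho-ERK at 5 minutes and read passage of 40 kDa FITC-dextran (1 mg/mL) after about an hour. I should avoid long preincubations, since junctions can largely recover within 30 minutes.

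For specificity, I will add recombinant IL-8 back to the level in diluted control medium. I will also compare a neutralising antibody and CXCR2 blockade with 200 nM SB225002, given 45 minutes ahead. If blockade beats knockdown, I will suspect residual IL-8 or another CXCR2 ligand. Some phospho-ERK should remain regardless.

My report must give the dilution and the undiluted result, because a contribution at one dose does not establish necessity at full strength or in a tumour.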